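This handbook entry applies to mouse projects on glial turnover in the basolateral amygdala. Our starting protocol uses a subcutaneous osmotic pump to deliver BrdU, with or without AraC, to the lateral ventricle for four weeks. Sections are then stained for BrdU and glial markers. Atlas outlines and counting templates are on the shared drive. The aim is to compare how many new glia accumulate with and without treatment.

A quick reading could mistake sparse labeling for low turnover when the label never arrived. In rats, both drugs appear to act mainly beside the ventricles, even after weeks. That evidence is qualitative, so check mice directly.

1. Remove BrdU from the pump and inject both groups intraperitoneally each day, because the circulation supplies lateral tissue. Establish the lowest mouse dose that labels reliably without affecting growth.
2. Pilot AraC against vehicle before committing a cohort. This matters most, because injected BrdU can label cells that infused AraC never reaches.
3. Count the amygdala and a periventricular region, since the latter reveals whether the infusion worked.
4. Calculate 1 − (mean AraC count ÷ mean vehicle count) for each. Use this relative measure because injections miss some divisions.
5. Continue if both counts drop. If neither drops, examine delivery and dose. If only the periventricular count drops, validate local infusion or change targets, because the drug probably misses your progenitors.
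6. Interpret unchanged function only after confirming local suppression, since the new glia may otherwise still be there.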